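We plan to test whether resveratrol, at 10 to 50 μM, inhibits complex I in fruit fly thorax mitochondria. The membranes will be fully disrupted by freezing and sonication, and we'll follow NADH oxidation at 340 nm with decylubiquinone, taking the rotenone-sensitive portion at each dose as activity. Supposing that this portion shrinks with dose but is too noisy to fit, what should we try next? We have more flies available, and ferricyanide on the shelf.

Poor access of NADH to the enzyme is the first thing most people would suggest, but your membranes will be fully broken.

Look at how the activity is defined. You remove an inhibitor-resistant rate from an overall rate, while adding a substance that might itself shuttle electrons. If such a substance competes with an enzyme for substrates, the resistant rate can overestimate what the side reaction contributes during normal turnover. The leftover signal becomes smaller and relatively noisier without any injury to the enzyme.

In brain complex III assays, resveratrol can lower calculated activity by raising the antimycin-insensitive rate under a steady total, probably through nonspecific electron transfer. Whether your rotenone-insensitive rate behaves similarly is only a suspicion, but if it does, more flies would just sharpen a false inhibition curve. Ferricyanide is no escape, since at 25 to 50 μM resveratrol causes NADH oxidation with it in the absence of enzyme.

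Your next step should be to take the subtraction apart. Chart the total and rotenone-insensitive rates beside their difference for every dose, on a shared absolute scale, and compare each with the same preparation's vehicle. Real inhibition should show as a declining total with a stable insensitive rate. If the insensitive rate rises instead, test resveratrol with NADH, the quinone and both, omitting mitochondria, though a negative result won't exclude a bypass that needs membranes. Then check respiration independently, and until you have, report only that the sensitive rate fell because the insensitive rate rose.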